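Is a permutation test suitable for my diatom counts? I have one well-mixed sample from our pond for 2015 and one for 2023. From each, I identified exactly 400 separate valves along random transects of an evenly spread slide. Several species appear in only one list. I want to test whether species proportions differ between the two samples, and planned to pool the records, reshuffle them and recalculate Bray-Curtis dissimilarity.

Yes, that test fits your question. Pool the 800 records, deal them randomly into two groups of 400, and calculate the dissimilarity. Repeat this 9,999 times. If b shuffles give a value at least as large as the observed one, your p-value is (b + 1)/10,000.

Pooling causes trouble when people subtract the shuffled result as noise from a change in absolute biomass. Their yearly totals carry real decline, the shuffle preserves those totals, and the subtraction removes the signal. They need a baseline made by splitting each year's sample.

Your totals were fixed at 400 by the counting rule, and you are asking only about proportions. There is no decline in those totals for the shuffle to absorb, and equal relative abundance is exactly the hypothesis it tests. Chance absences of rare species are already represented in the shuffles.

Report the proportions alongside the test. A significant result shows that these two samples differ in composition, although two dates cannot establish a trend in the pond.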